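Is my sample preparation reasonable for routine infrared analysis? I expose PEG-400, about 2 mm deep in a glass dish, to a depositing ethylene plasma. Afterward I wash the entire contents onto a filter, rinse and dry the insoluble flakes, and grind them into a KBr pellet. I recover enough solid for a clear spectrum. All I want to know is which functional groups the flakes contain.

Yes, that preparation suits your question. Liquid depth becomes critical when the plasma skin must remain whole while silicone is cast over it. For that job, the PEG is drained to about 20–30 μm, because above roughly 50 μm the skin is incomplete or gives way, probably for lack of support from the floor.

You filter the whole dish and grind what you collect. Your film never carries a casting, and any pieces that break or sink still reach the filter. Since you already recover enough, keep your present fill.

Carry on with the normal precautions. Rinse until further washing leaves the spectrum unchanged, so that free PEG is not mistaken for part of the solid. Dry both the flakes and the KBr well, because absorbed water overlaps the hydroxyl band. Run a blank pellet and a spectrum of untreated PEG for comparison. Then assign the bands as usual, describing them as an average over the recovered insoluble material.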